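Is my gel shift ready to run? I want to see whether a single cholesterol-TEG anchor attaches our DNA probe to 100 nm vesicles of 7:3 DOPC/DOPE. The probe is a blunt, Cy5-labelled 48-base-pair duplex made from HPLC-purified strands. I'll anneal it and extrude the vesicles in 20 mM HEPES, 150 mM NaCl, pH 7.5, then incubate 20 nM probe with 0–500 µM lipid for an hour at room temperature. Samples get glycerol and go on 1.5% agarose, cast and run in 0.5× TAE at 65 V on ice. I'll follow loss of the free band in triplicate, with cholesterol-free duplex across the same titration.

Your readout is a disappearing band, so let's consider what besides anchoring could make it disappear. Cy5 is somewhat hydrophobic and could associate with membranes, but the cholesterol-free duplex carries it through the same titration. That control also covers binding by the DNA itself, which should be slight with zwitterionic lipids, 150 mM salt and no added divalent cations to bridge them.

Cholesterol can make a probe cluster or stick to tubes. One anchor on a highly charged duplex at 20 nM is a poor candidate for aggregation, and your zero-lipid lane shows how it runs alone. Loss to plastic should be greatest without lipid, so it would tend to work against the trend you are seeking.

Glycerol draws water out of the vesicles briefly, and the dilute running buffer then stresses them in the opposite direction. They may leak, but you have no cargo to retain, and a leaky bilayer still holds cholesterol. With 70% DOPC, the DOPE should stay in a bilayer, and both lipids remain fluid on ice. Low salt destabilises DNA too, but 48 base pairs should comfortably survive a cold run.

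The field itself pulls free probe away from the vesicles, and a single cholesterol anchor is reversible. Some probe could therefore detach during the run and smear. That would understate binding and make an apparent dissociation constant unreliable, but you are asking whether attachment happens, and release would not create a false positive. Vesicles staying near the well are no problem, since you measure the free band.

There is also plenty of membrane. At roughly 80,000 lipids per vesicle, 500 µM gives about 6 nM vesicles, or only three probes each, so the top of the titration is far from crowded. An hour is ample for insertion, and HPLC purification should leave little anchorless material to persist as a free band.

Yes, run it as written. Lipid-dependent loss of the cholesterol probe's band, with the control band holding steady, would be good evidence that the anchor attaches your DNA to these vesicles.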